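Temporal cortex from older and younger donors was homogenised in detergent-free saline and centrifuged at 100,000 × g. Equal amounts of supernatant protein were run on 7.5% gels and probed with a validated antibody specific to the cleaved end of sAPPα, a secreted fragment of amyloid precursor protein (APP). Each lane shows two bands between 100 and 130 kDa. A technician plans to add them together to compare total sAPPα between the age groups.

**1. When is it a mistake to add two APP bands in this range?**

The trouble arises when cortex is probed with an antibody against the Kunitz protease inhibitor (KPI) domain. Such an antiserum can detect an extra band near 100 kDa that neither sAPPα nor sAPPβ antibodies recognise, possibly immature APP or APLP2. On those blots, only the upper band that aligns with the cleavage-specific signals should be measured. Even that band may contain full-length APP, so anti-KPI alone cannot establish secretion.

**2. Does that concern affect the technician's plan?**

It does not, because this antibody recognises the end created by α-secretase cleavage. Full-length APP, whether mature or immature, lacks that free end, and a shared KPI domain gives APLP2 no way to bind this antibody. The upper band is sAPPα from APP751 and APP770, and the lower band is sAPPα from APP695. Both belong in total sAPPα, and dropping the lower one would discard real signal. The technician can add them as planned.

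**3. How should the measurement be carried out?**

First, confirm that the bands are unsaturated and within the linear range of detection. Draw a box enclosing both bands and use the same box size in every lane. Subtract local background taken from a clear area of the lane. Divide the result by that lane's total-protein signal to correct for loading. If the donors span several membranes, divide again by the corresponding value for a common reference extract run on each membrane.

Average any technical replicates so that each donor contributes one value. Then compare the age groups with a suitable two-sample test or a regression that includes covariates such as post-mortem interval. Report the difference and its confidence interval as total sAPPα in the soluble fraction.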